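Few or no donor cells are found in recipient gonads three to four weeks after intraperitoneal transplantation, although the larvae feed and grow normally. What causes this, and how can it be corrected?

The most common cause is that the recipients were at the wrong stage at injection, usually too old. Donor cells can reach the genital ridge only during a short period, before the host's germ cells are fully enclosed by somatic cells. This is around hatching in salmonids and often within the first few weeks in marine fish. The youngest larvae are not always the most receptive: in Senegalese sole, aim for the onset of metamorphosis, about 10 days after hatching and 5.2 mm at 22 °C. The exact peak is uncertain and varies between species, so test early, intermediate and later stages, and record length and temperature. Normal growth says little about whether the graft took.

The next cause is a shortage of viable type A spermatogonia, the only testicular cells that colonise efficiently. Use immature donors, or enrich by Percoll gradient or differential plating. Aim for over 80% viability after labelling and roughly 5,000 to 20,000 cells per larva, keeping the suspension cold and injecting within a few hours.

Cells may also have leaked out or entered the gut. Use a bevelled needle just wide enough to pass them, inject a small volume and pause before withdrawing. Remix regularly, because settling can leave some larvae receiving mostly medium.

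Finally, cells may be present but missed, since membrane dyes weaken with division and pigment hides the signal. Examine dissected gonads beside uninjected controls, and confirm with donor-specific PCR or another donor marker where available.

To separate these causes, examine five to ten larvae a day after injection, then again at one and three weeks. No cells on the first day indicates failed delivery or labelling, which a look at the leftover suspension will distinguish. Cells that persist in the cavity without entering the ridge suggest the wrong recipient stage or too few spermatogonia. Signal that reaches the ridge and then disappears suggests dye dilution or poor cell survival.

If colonisation remains low, run fresh cells from an immature donor of the recipient's own species as a positive control. Success there implicates the original preparation or species compatibility, and a better donor or more closely related host is the next step.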